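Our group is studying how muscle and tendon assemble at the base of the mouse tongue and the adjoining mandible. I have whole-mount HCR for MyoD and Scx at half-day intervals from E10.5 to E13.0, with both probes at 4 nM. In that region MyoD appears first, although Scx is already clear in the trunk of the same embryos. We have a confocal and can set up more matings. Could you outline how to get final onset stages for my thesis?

The customary route is to repeat the whole mounts with more probe and treat trunk staining as the positive control. Unfortunately, weak Scx in dense facial tissue can stay invisible while other sites stain well, so MyoD may only seem to lead. The essential change is to time both genes on fresh-frozen sections.

1. Harvest promptly into chilled RNase-free PBS and record morphological stages. Cover every age at which your region lacked Scx.
2. Place each head, unfixed, in OCT. Freeze it at once on dry ice and transfer it to −80°C.
3. Section through the tongue base and mandible at 12–20 µm, keeping the full series on charged slides so that you catch tiny patches.
4. Immerse the slides in cold 4% paraformaldehyde for around 15 minutes.
5. Give them five minutes each in 50% ethanol, 70% ethanol and two baths of 100% ethanol, then a PBS rinse. Start without protease.
6. After 10–30 minutes of prehybridization at 37°C, hybridize both probe sets, then wash and amplify as you normally do. Try 4–16 nM, choosing the best signal over background in your youngest positive jaw.
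7. Assign Scx a low-autofluorescence channel, such as far red, and leave the confocal settings unchanged throughout.
8. Count a stage as positive when successive sections from several embryos outshine no-probe controls. Keep sampling earlier until the region is negative.

In the thesis, give each earliest detection and name the preparation. If your youngest sample is positive, onset is at or before that age. Matching stages leave the sequence undecided. Because early Scx also marks cells outside tendon, back up any precursor claim with location and further markers.

This advice has only a small, qualitative basis, and whether thickness or fixation causes the loss is unsettled. Sectioning a few prefixed littermates alongside would show whether that preparation also works for you.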